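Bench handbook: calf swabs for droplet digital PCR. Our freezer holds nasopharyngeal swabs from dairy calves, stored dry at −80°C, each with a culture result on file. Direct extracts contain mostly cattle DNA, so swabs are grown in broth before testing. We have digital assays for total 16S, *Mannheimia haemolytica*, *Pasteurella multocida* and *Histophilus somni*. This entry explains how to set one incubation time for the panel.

The usual practice is to stop when total 16S levels off, but abundant organisms set that plateau while *H. somni* may still be multiplying. Counting droplets does not change this.

1. Select known positives and negatives for each species, since negatives can also give signal.
2. Stir each swab vigorously at 35°C in 14 mL brain heart infusion with 1% glucose, under a breathable seal. *H. somni* from swabs can grow here, despite needing CO₂ and supplements in pure culture.
3. Pellet 1 mL initially and every two hours from 8 to at least 16, so that late peaks are bracketed.
4. Run every assay with equal DNA input, so that counts compare as shares of total DNA.
5. Plot each species by culture status, because numerous negatives can hide a rise in positives.
6. Adopt the time when the targets are jointly highest and clear of the negatives.

Expect about 14 hours, although *M. haemolytica* flattens near 8 and 16S near 10. These timings have little evidence behind them, so let your curves decide.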